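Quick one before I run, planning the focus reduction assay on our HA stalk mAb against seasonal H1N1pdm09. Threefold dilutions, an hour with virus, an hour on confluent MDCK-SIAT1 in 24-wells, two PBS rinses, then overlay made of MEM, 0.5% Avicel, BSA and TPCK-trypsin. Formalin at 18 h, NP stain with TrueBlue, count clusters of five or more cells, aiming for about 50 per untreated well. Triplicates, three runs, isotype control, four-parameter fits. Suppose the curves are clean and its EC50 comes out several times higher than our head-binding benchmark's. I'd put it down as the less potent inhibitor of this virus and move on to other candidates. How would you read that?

What the EC50 means depends on when the antibody is present. Here it meets the virus before and during adsorption, is rinsed away, and is absent for the remaining 18 hours. The assay therefore mainly measures inhibition of the first entry event.

Several technical concerns can be set aside. MDCK-SIAT1 cells suit this virus, BSA leaves trypsin active, and Avicel keeps spread local. About 50 foci should be countable in these wells, and the five-cell threshold excludes isolated infected cells. The rinses should not erase stalk activity altogether either, because antibody bound to virions can travel into endosomes and block fusion.

The difficulty is that the format captures the two antibodies' mechanisms unequally. A typical head antibody blocks attachment, which this schedule measures well. A stalk antibody can also inhibit trypsin cleavage of newly made HA0 and hinder progeny release, partly by obstructing neighboring neuraminidase. Those actions require antibody to be present during replication. With none in the overlay, any virion that escapes at entry forms a normal focus. Clean curves and an isotype control would not reveal the missing activity, and a severalfold gap could plausibly narrow once it is included. The head antibody may also gain from continuous exposure, so the ranking could still hold.

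The proposed result would support weaker entry neutralization, but dropping the antibody on that basis risks discarding a good inhibitor. One change is warranted: add a parallel arm with each antibody, including the benchmark and isotype control, maintained at matching concentrations in the overlay, and read infected area alongside counts, since restricted spread may only shrink foci. If the gap persists, calling it the less potent inhibitor in culture is reasonable, although Fc-mediated protection remains untested. It is quite likely that the washout understates this antibody's activity, but uncertain whether that explains the whole gap.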